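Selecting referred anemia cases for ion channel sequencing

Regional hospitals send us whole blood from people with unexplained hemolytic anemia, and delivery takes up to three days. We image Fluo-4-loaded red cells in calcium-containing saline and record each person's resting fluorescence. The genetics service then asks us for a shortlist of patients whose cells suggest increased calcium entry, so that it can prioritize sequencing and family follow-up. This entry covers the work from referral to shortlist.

The shortlist depends chiefly on how the blood travels. In room-temperature heparin or EDTA, red cells lose ATP and become leaky to calcium, so a slow delivery can resemble a channel defect.

1. Supply citrate-phosphate-dextrose-adenine (CPDA) tubes and have them filled to the mark. Preserving fuel and membranes appears more important than maintaining plasma calcium, and chelation barely affects fresh baselines. Plain citrate will not do, because it lacks glucose and adenine.
2. Require prompt refrigeration and fast transport at about 4°C, with padding against the cold packs to prevent freezing. Cold and CPDA each preserve the signal for roughly 72 hours, so some protection remains if the box warms.
3. Have healthy blood drawn and packed identically for every parcel, so that the reference shares the journey.
4. Wash and load in buffer with glucose and calcium. Returning calcium can briefly overload cells, so use a time course to set a fixed reading time on the plateau.
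5. Calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. A patient whose abnormal cells have burst may look normal and miss the shortlist.
6. Before accepting referrals, measure patient and control blood fresh and at 24, 48 and 72 hours, shaking it intermittently. Divide each reading by that donor's fresh value, and allow only delays with drift well below the elevation used for shortlisting. This check matters because evidence is limited to healthy cells, other laboratories report mixed results, and diseased cells may deteriorate sooner.
7. Shortlist only from samples within that window. Bring patients in if their cells are unstable, and validate cold-sensitive conditions such as cryohydrocytosis separately.

Request a separate chilled EDTA tube for accompanying smears and indices, since CPDA lowers hematocrit. Report fluorescence relative to controls, because Fluo-4 does not give concentrations.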